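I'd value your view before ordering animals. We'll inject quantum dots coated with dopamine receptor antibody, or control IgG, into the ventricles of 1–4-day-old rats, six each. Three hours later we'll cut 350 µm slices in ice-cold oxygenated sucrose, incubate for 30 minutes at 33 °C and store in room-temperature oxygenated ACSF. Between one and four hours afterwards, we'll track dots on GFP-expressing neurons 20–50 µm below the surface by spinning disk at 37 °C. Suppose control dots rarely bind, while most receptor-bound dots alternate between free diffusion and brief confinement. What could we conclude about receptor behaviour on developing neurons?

The interpretation depends on whether preparation or labelling could create the observed motion. The blade injures cells near the surface, and 20–50 µm overlaps that zone. However, neonatal neurons have small arbors and tolerate hypoxia well, while cold sucrose limits sodium entry and swelling. Ruptured cells also lose soluble GFP. Damage would have to affect most selected neurons to explain the pattern, which is unlikely among GFP-filled cells with smooth, unbeaded dendrites. Comparing shallow and deep tracks would expose any residual effect.

Besides protecting tissue, chilling stiffens membranes and disassembles some microtubules, and room-temperature ACSF slows trafficking and washes out endogenous dopamine. The temperature effects largely reverse with recovery at 33 °C and imaging at 37 °C. These steps could shift dwell times, but are unlikely to invent reversible confinement.

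The antibody-coated dot also adds bulk, can crosslink receptors and has several hours in which to be internalised. Membrane drag largely governs receptor motion, although narrow extracellular gaps can slow a dot and contribute some pauses. Extensive crosslinking would mainly produce persistently slow or immobile dots, and endosomes would tend to show prolonged confinement or directed runs. Neither fits a majority repeatedly returning to free diffusion. Scarce control binding argues against sticking through the dot's coating or the IgG itself, and dots scavenged by microglia are largely excluded by tracking on neurons.

The design is reasonable to proceed with, given a receptor-specific antibody. The result would support the conclusion that labelled dopamine receptors move laterally on developing neurons in acute brain slices, alternating between diffusion and transient confinement. Diffusion coefficients and dwell times should be reported as those of dot-labelled receptors in this preparation. Attributing the pauses to synapses or particular scaffolds would require a marker or a perturbation.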